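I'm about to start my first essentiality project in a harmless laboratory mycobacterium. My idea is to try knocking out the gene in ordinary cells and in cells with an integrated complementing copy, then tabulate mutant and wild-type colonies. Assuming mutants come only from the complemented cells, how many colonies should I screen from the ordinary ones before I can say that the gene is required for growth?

No number would settle it, because more screening cannot distinguish an inviable mutant from one that your procedure fails to deliver. Mycobacterium smegmatis pdtaS shows the risk: direct deletion can fail, but a deletion made in complemented cells lives on without the complementing copy.

Put the effort into taking that copy away. One route starts with a mutant whose native locus you have confirmed is deleted. Split its competent cells, and give half an empty vector that targets the same attB site with a new resistance marker. Give the rest an equal amount of that vector with your gene inserted. Plate both on the new antibiotic only, and leave time for small colonies. Look for loss of the old resistance, and use PCR and a Southern blot to establish that putative nulls have no intact gene.

Then compare confirmed exchanges per microgram. With none from either vector, troubleshoot or try regulated depletion. With very rare nulls, sequence for suppressors. With similar numbers, call the gene dispensable in your conditions. With exchanges only from the gene-carrying vector, make your case for essentiality.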